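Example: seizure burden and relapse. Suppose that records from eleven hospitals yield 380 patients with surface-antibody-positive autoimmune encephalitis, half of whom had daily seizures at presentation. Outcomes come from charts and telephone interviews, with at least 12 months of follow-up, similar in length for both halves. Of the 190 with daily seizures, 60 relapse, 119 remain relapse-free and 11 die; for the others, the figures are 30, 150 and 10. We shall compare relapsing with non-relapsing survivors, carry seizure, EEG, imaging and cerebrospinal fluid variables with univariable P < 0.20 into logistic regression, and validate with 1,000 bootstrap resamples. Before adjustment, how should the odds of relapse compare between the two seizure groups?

The odds of relapse are about 2.5 times as high with daily seizures. Among survivors, the odds are 60/119, or 0.50, against 30/150, or 0.20, and the 95% confidence interval for the ratio is roughly 1.5 to 4.2.

Could excluding those who died, and so could no longer relapse, have created this association? Deaths would need to be common or unevenly distributed, but they account for only 5.8% and 5.3% of the groups over similar follow-up. Even if all ten in the comparison group would have relapsed, and none of the eleven with daily seizures, the odds ratio would still be 1.7. Daily seizures comfortably meet the P < 0.20 threshold and enter the logistic model.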